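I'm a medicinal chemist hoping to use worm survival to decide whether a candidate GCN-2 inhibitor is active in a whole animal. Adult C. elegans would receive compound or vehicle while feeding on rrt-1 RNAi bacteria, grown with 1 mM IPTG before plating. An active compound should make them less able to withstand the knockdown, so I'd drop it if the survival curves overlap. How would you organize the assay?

The 1 mM IPTG is what catches my eye. You want your compound to mimic a gcn-2 mutation, yet at that concentration the mutant itself can die about as early as wild type on rrt-1 RNAi. With 0.25 mM, its life is around 10% shorter than wild type's. A drug won't necessarily follow the genetics, but your design risks discarding one that works.

Prepare RNAi and empty-vector cultures at both 0.25 and 1 mM, adding the IPTG before seeding. On each of those four foods, run wild type with vehicle, wild type with compound, and a gcn-2 mutant with vehicle. Start them together, using several plates and roughly 100 animals for each condition.

Scale every RNAi lifespan to the corresponding empty-vector lifespan, so that general harm from the compound is not mistaken for sensitization. Then compare compound with vehicle at each induction level, using the mutant to show whether loss of GCN-2 is detectable there.

Keep the candidate until you have repeated this, and judge it at the dose that reliably distinguishes mutant from wild type.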